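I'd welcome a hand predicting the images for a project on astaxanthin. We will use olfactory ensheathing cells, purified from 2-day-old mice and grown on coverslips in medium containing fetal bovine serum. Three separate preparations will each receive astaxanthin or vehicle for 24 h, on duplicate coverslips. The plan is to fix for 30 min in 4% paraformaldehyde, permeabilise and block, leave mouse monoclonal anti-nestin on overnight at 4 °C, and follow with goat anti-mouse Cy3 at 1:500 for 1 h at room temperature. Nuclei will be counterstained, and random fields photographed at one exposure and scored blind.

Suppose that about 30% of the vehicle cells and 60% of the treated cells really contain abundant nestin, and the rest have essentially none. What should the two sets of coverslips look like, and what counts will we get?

My first thought is that I would be putting an anti-mouse secondary on mouse cells, so I should ask whether it has anything to bind besides the nestin antibody. That problem arises in tissue sections because they contain the animal's own immunoglobulin, in blood, interstitial fluid and plasma cells. Ensheathing cells don't make immunoglobulin, and purification and medium changes will have removed nearly all that came from the pups. Fetal bovine serum contains little IgG, and it is bovine, so I expect negligible signal from it.

Could Fc receptors capture the antibodies instead? A few contaminating macrophages might stain, but these are purified, fixed and blocked cultures. To distort a contrast of 30% against 60%, a sizeable fraction of the negative cells would have to look brightly positive, and a weak haze or an occasional round cell won't do that. A coverslip without primary antibody would confirm this and set the background.

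I also wonder about astaxanthin's colour, but it is very weakly fluorescent, and the amount left after washing and permeabilisation is far too small to absorb appreciable light across a monolayer. With cells containing either abundant nestin or essentially none, modest brightness changes wouldn't alter the scoring anyway.

So I expect the images to reflect the true proportions. Positive cells should show bright orange-red, filamentous cytoplasmic staining around the nucleus and along their processes, while negative cells show a counterstained nucleus with little or no Cy3. You should count about 30 positive cells per 100 nuclei with vehicle and about 60 with astaxanthin, with some scatter between fields and preparations. The treated coverslips will have roughly twice the proportion of stained cells, although each positive cell need not be any brighter.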